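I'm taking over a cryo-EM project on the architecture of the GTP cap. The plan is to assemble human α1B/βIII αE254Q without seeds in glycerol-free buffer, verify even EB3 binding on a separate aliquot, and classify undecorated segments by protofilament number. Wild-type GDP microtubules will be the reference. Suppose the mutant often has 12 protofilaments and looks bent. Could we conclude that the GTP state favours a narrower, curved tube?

The two samples differ in nucleotide, but they also differ in the device used to trap it, and that device is present in every building block. When blocks close into a regular shell, a tiny bias in how each meets the next can accumulate until the whole shape changes. A probe that recognises a local site may bind happily throughout.

Here the bias would come from glutamine, and the probe is EB3. Pure Q is known to decorate evenly while curving and often having 12 protofilaments. Yet a suitable mixture of catalytic mutants, also holding GTP, is straight and mostly has 13. Mixing probably breaks up a repeated perturbation that the lattice would otherwise amplify. So the conclusion wouldn't follow, and I'd be crediting GTP with the side chain's work.

Being the gentlest substitution doesn't make Q a trustworthy cap by itself. I'll make it the minority, beginning with 2 µM Q, 8 µM αE254N and 1 mM GTP. I mustn't use protofilament number to choose the ratio, since that is what we want to learn. Instead I'll titrate 5–30% Q to wild-type plus-end speed, check nucleation separately by turbidity, and confirm the incorporated ratio by mass spectrometry of pellets. That material will go on the grids for classification.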